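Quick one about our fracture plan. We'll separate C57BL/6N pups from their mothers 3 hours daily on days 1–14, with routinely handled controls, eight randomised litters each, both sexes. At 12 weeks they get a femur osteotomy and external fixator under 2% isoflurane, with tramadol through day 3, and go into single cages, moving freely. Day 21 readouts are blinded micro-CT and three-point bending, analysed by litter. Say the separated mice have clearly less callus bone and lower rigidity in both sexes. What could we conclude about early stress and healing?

I start with what the readouts respond to. Micro-CT registers mineralised callus, while bending rigidity reflects bridging, tissue stiffness and, very strongly, cross-sectional size. So could I get both deficits with perfectly normal healing? Separated mice might simply be smaller, with thinner femurs and proportionately smaller calluses. Since rigidity scales roughly with the fourth power of diameter, a 3% narrower bone would be about 11% less rigid. But I'd expect any growth deficit to be modest by 12 weeks, and it is easy to check. If size were the whole story, callus bone fraction and bridging would be similar between groups, and the rigidity gap would vanish relative to the intact opposite femur.

Then I wonder about movement. Callus responds to strain, and separated mice might load the leg differently, either deepening or masking a deficit. To explain a clear loss in both sexes, that would need a substantial, sustained difference in weight bearing. With identical fixators, analgesia and small single cages, and mice generally using a stabilised leg within days, I think that is unlikely. More fundamentally, separation was randomised, so any change in activity it causes is one route by which it affects healing. That would alter my explanation without undoing the causal comparison. Activity and limb-loading measurements would matter if you wanted to claim a direct effect on bone cells.

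I would therefore conclude that maternal separation on days 1–14 impairs adult fracture healing at day 21 in both sexes of C57BL/6N mice under these conditions, reporting body weight and the opposite femur alongside. That is good evidence that early adversity has a lasting effect on repair. It wouldn't tell me whether the route is hormonal, immune or behavioural, or whether healing is merely delayed, which needs a later time point.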